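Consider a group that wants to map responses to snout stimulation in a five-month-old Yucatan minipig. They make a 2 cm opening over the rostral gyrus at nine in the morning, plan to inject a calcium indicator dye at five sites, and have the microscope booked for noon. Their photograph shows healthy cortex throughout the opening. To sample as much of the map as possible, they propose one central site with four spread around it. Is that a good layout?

Ask whether the hole will frame the same cortex when they come to image it. When a young pig recovers and grows for a month or more, that assumption can fail. The skull thickens and remodels, and cortex on the lateral side of an opening here can end up beneath bone. In such an experiment, you would group the injections medially and search under the lateral rim for any that went missing.

But this group opens at nine and images at noon. Bone does not remodel appreciably in three hours, so their layout is right. Crowding the sites toward the midline would only discard part of the map they want.

They should proceed in the ordinary way. First, they check that the objective can reach all five positions without striking the bone, and move any obstructed position inward. Second, they adjust each point to avoid surface vessels, keeping well away from the sagittal sinus and the veins that drain into it. Third, they mark the points on their photograph, so that each can be recognized under the microscope. Fourth, they inject the center and the four surrounding sites, using the same depth and volume throughout. Fifth, they keep the cortex moist and covered while the dye loads, which usually takes about an hour, and hold anesthesia and ventilation steady. Finally, they locate each site by its vessels, record a baseline, stimulate the snout, and compare the responses across the field.

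Suppose one lateral site is dark. They should confirm its location on the photograph and then consider the usual causes, such as a blocked pipette, poor loading, blood on the surface or incorrect focus. There is no reason to drill away more bone, because the cortex they injected that morning is still in front of them.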